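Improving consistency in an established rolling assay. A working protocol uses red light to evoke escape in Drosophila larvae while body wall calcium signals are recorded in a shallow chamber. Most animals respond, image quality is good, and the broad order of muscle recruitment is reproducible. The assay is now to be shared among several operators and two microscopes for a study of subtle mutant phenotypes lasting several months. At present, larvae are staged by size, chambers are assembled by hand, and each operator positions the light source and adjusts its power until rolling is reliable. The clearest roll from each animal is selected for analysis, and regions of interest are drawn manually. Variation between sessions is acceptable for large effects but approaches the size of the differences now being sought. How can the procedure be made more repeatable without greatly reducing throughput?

Standardise the light first, because adjusting it until animals roll can hide a phenotype.

1. Fix the LED mounts and pulse duration. Choose an irradiance that makes about 80% of controls roll, and measure it at the sample each session. Illuminate from the same side on both microscopes: with nociceptor activation, larvae probably roll toward the brighter side, biasing whether you see muscles contracting or relaxing.
2. Analyse the first complete roll meeting written criteria, and count nonresponders. Tally and analyse contracting and relaxing views separately.
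3. Stage from two to four hour egg collections, reared in darkness at 25°C with constant density and retinal concentration.
4. Make chambers in batches with fixed spacers.
5. Draw regions from a shared template, blind to genotype.
6. Interleave mutants and controls every session, balance them across operators and microscopes, and include session in the statistical model.

Before starting, have each operator run about ten controls on both microscopes to expose remaining differences and set sample sizes.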